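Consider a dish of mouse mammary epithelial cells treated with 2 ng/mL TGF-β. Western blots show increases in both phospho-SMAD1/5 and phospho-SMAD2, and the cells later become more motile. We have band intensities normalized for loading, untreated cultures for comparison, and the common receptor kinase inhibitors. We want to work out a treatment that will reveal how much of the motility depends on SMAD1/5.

Start with where each band comes from. TGFBR1 phosphorylates SMAD2 directly. It also activates ACVR1, which phosphorylates SMAD1/5.

If that chain were the whole story, inhibiting ACVR1 would erase the induced SMAD1/5 band. Yet 1 µM LDN-193189, enough to abolish a BMP4 response, only weakens it. One unproven explanation is that inhibited ACVR1 still recruits SMAD1/5, allowing neighboring TGFBR1 to phosphorylate it inefficiently. Motility that survives this drug could therefore still depend on SMAD1/5.

The remainder needs TGFBR1, but blocking that kinase with 10 µM SB-431542 would also remove phospho-SMAD2. The way out is that SMAD1/5 phosphorylation is the more sensitive of the two to TGFBR1 inhibition. Hence we pair **1 µM LDN-193189 with just 0.125–0.25 µM SB-431542**.

To measure success, write the unstimulated intensity as U and the stimulated intensity as T. A treatment leaving a fraction f of the induced signal gives D = U + f(T − U). Rearranging gives:

f = (D − U) / (T − U).

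The procedure follows from this.

1. Locate the peak, typically near one hour. As the signal decays, T approaches U and every treatment looks effective.
2. At that time, collect unstimulated cells and cells given TGF-β with vehicle, each drug separately, the pair, or 10 µM SB-431542.
3. Run BMP4 with and without LDN-193189, so that a leftover band cannot be blamed on inactive drug.
4. Calculate f for both phosphoproteins. Evidence on the size of the remainder is only qualitative, so it must be measured.
5. Select the smallest SB-431542 dose for which the pair gives f near zero for SMAD1/5 and near one for SMAD2. The suggested range comes from only a few mammary lines.
6. Verify that ID1 and ID3 induction collapses while JUNB induction holds, reducing SB-431542 if JUNB suffers.
7. Test motility, and confirm the outcome by deleting SMAD1 and SMAD5 where feasible.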